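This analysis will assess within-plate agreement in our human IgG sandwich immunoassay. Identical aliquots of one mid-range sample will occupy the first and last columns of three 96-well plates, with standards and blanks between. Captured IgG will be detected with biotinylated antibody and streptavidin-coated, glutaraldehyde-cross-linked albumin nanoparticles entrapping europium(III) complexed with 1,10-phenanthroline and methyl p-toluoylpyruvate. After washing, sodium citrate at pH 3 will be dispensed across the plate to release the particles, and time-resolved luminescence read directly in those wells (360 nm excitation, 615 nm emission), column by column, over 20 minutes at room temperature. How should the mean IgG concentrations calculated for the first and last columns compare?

Let's start with the timing. Both columns capture the same amount of IgG, but we read them nearly 20 minutes apart, so they will agree only if the label's brightness holds steady in the release buffer.

Acid treatment is familiar from dissociation-enhanced europium assays, but there the solution supplies excess sensitising ligand and protective micelles, forming a new, stable emitter. Polystyrene europium beads instead shield their chelate from water. We have neither arrangement. Cross-linked albumin is hydrated and permeable, and our complex is only entrapped within it.

At pH 3, we protonate the diketonate and phenanthroline ligands, while abundant citrate competes for europium. Europium that loses those ligands is barely excited at 360 nm. Cross-linking can therefore keep the particles intact while their luminescence fades. Could the albumin slow this enough? We would need losses below roughly 5 to 10% over the read, which is optimistic with small molecules diffusing over nanometre distances. Alternatively, the loss might finish before reading begins, but then we would probably have little usable signal.

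Do the standards correct it? We read them partway through, so they represent an intermediate amount of fading. The first column is brighter than that calibration assumes, and the last is dimmer.

We should expect the first column to give a higher calculated concentration than the last, overestimating and underestimating respectively, in the same direction on all three plates. The size needs a time course, which we can get by rereading a few wells for 20 minutes; reversing the read order should reverse the bias. To fix it, we should read in a neutral buffer with verified signal stability, use a proper enhancement solution, or match the delay from citrate addition to reading for every well.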